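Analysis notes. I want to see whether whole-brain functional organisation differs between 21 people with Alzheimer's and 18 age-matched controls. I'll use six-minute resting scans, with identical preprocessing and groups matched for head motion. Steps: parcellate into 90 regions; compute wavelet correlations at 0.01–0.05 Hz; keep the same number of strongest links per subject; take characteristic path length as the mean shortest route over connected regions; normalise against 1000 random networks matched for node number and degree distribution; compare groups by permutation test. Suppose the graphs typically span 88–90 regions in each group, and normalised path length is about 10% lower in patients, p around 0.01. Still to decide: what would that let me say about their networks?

Normalised path length measures how many steps separate regions, relative to a random network with the same degrees. Brain graphs usually sit above 1, because many links stay within local clusters and modules. A lower value in patients therefore means a shift towards the random reference. Every subject has the same number of links, so density cannot explain it, and age, motion and preprocessing are matched.

The point to check is averaging over connected regions only. If patients' graphs broke into pieces, their hardest-to-reach regions would drop out of the mean, and paths could look shorter just because the remaining network was smaller. That would require appreciably more fragmentation in patients. Here both groups typically retain 88–90 regions. Losing two removes about 4% of region pairs, and even if those routes were half as long again as average, the mean would fall by only roughly 2%. The loss is also shared by both groups, and the random networks are matched for size. It cannot account for a 10% difference.

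The permutation test treats each person as one observation, which is appropriate. A p value near 0.01 is reasonable evidence of a group difference, although with 21 and 18 people its size is approximate. The links represent correlated slow fluctuations, so shorter paths describe how the strongest correlations are arranged. They do not imply faster signalling or better function.

I could say that whole-brain resting functional organisation differs between the groups. At equal link density, the Alzheimer's networks have about 10% shorter normalised path length, making them closer to random networks on this measure than those of age-matched controls.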